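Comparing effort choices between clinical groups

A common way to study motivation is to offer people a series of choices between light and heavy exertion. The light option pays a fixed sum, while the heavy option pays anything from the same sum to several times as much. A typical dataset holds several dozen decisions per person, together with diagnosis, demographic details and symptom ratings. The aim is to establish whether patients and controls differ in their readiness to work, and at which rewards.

Begin with individual choice curves, because some participants take the heavy option regardless of pay. They may make up around a quarter of patients but under a tenth of controls. Such an imbalance can produce an apparent patient advantage at small rewards while covering up a deficit among the remaining patients at large ones. A mixed model offers no guarantee, since its bell-shaped distribution of individual differences may fit this subgroup badly.

Tabulate always-hard and always-easy responders separately by group, and apply Fisher's exact test. Then run one mixed logistic model twice, first on everyone and then without these responders, having declared the primary analysis beforehand. Include group, reward, their interaction, age, sex, site, and participant intercepts and slopes. For each run, present group contrasts with confidence intervals at every reward and for high minus low.

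Removing always-hard responders necessarily lowers a group's mean. When conclusions diverge, report both the prevalence of inflexibility and the behavior of flexible participants. The cause of inflexibility is unknown and the evidence for its excess in patients is mixed, so establish its frequency in each new sample.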